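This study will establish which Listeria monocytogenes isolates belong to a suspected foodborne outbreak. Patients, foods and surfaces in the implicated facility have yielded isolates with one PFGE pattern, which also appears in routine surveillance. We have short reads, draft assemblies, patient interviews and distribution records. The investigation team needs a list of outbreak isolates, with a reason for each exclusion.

Collections like this arise when a lineage reaches several unconnected producers and keeps accumulating changes in each. A facility's population may be distinguished by very few shared variants, while its members acquire many individual ones. An outsider can therefore be fewer core alleles from outbreak isolates than they are from each other. A seven-allele cutoff could admit it, as could UPGMA, which assumes equal evolutionary rates. We will therefore judge membership by clade.

1. We will sequence many food and environmental isolates from the facility to distinguish shared from individual variants. We will add known unrelated PFGE matches and an outgroup of the same sequence type with another pattern.

2. We will combine assembly-based and assembly-free core allele calls, ignoring missing loci pairwise. Assembly-free calls alone can misplace a close outsider even with a suitable tree algorithm.

3. We will build a neighbor-joining tree, which allows unequal rates, and root it on the outgroup. Minimum spanning trees will not decide membership.

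4. We will provisionally include isolates in the clade containing the facility isolates and epidemiologically linked patients, reporting distances alongside.

5. However small the distances, we will confirm with whole-genome MLST, SNPs or both. For SNPs, we will map to a close, preferably closed genome, filter clusters of three or more variants within 1,000 bases, build a bootstrapped maximum likelihood tree, and recheck counts without the outgroup.

6. We will verify that known unrelated isolates fall outside the clade, since evidence for this approach is limited and neighbor joining may not always succeed. We will list the variants separating each excluded isolate from all members and inspect reads wherever methods disagree.

Final assignments will combine these results with exposure and traceback evidence.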